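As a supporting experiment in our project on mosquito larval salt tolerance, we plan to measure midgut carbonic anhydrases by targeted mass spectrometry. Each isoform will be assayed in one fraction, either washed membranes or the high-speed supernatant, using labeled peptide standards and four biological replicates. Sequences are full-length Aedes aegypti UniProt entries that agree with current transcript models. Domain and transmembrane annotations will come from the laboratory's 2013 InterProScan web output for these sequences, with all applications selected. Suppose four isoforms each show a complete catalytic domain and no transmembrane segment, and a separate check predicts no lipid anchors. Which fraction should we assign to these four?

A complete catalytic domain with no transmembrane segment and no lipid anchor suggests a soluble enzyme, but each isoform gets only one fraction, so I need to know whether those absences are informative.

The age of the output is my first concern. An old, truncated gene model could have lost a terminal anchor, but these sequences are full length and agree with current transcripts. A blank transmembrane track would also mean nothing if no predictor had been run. Does selecting every application guarantee that its results were returned? From the description alone I would have no reason to doubt it. There is, however, a quirk that came to light only through experimental testing: around 2013, online InterProScan could leave out transmembrane predictions for exact UniProt matches without warning, while reporting their domains normally. The evidence is thin and gives no failure rate, but unchanged UniProt sequences submitted to the website that year are just the case it concerns. I cannot tell from this output whether the four lack helices or merely lack the annotation, and the lipid anchor check answers a different question.

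With one fraction per isoform, an overlooked helix risks my measuring the supernatant while the enzyme sits in the pellet. I would assign none of them until I had put the original sequences through a standalone predictor of helices and signal peptides and compared the results with the old files. Those with a helix retained in the mature protein would go to washed membranes, and those still without an anchor to the supernatant.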